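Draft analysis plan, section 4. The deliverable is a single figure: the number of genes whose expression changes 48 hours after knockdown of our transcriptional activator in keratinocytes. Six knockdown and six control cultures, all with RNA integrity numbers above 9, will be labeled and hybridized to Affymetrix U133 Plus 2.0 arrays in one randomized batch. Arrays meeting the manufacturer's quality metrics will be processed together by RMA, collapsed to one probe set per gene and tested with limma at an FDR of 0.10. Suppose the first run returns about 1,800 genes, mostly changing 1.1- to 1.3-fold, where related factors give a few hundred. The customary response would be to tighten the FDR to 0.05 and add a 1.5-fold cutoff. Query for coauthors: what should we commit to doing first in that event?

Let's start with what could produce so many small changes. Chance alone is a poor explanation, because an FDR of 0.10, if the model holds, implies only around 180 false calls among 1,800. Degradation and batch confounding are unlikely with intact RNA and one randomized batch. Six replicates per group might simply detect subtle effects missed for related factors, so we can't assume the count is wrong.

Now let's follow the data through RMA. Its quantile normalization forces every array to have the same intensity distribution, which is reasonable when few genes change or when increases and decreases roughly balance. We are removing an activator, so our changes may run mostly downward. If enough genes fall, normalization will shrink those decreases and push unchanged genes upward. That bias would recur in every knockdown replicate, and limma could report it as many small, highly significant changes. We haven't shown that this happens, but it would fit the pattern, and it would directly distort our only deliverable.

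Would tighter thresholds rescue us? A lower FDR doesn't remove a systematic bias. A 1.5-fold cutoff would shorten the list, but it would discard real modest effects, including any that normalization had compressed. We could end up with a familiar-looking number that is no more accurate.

Anchoring the arrays to stable genes would help only if the adjustment matched the shape of the error. A single offset assumes that dim and bright genes are displaced equally, and we have no grounds for that. Our changes are only about 0.14 to 0.38 log2 units, so a slight upward bend at one intensity and a downward bend at another could supply many of them while averaging to nothing.

Our first commitment should therefore be to plot the between-group log difference against average log intensity for the summarized values, with a lowess curve through the cloud. This M-versus-A plot will show whether the bulk leaves zero and whether the significant genes ride along its bends. Until we see it, skew remains a suspicion.

If it is there, we need anchors spanning the intensity range. We can iteratively discard probe sets whose ranks vary most across the twelve arrays until about 5,000 remain, then fit each array's lowess correction against a common reference using only those. Fitting all genes could erase a real excess of decreases. We apply the curves to every probe set, verify that the skew is gone, and recount at the original FDR. If the plot is flat from the start, we keep the original count.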